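If a mutation abolishes a drug's effect, have you found where the drug binds? Amiloride shifts the acidity at which the ion channel ASIC3 stops responding. Certain mutations on the channel's outside erase that shift, but they also change its behaviour without any drug, so they may have damaged gating instead of binding. A missing response can't tell you which of several linked properties you broke.

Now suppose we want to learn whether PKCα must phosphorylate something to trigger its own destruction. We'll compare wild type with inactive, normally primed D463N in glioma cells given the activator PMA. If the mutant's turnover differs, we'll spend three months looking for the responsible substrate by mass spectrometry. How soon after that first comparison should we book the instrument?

Look at what the booking rests on. Like the channel mutation, D463N is supposed to remove just one thing. For drug binding, read catalysis, and for gating, read the changes of shape that expose a kinase to disposal. If those are disturbed, we could spend three months hunting a substrate that doesn't exist.

And priming doesn't guarantee an otherwise normal protein. D463N binds ATP over 1,000-fold more weakly than wild type and can turn over abnormally. D463H, just as inactive but weakened only about 100-fold, can turn over like wild type. ATP occupancy may explain that, though experience varies between labs, so schedule your own check first. Titrate ATP against all three proteins. Then follow their degradation at matched expression after 0, 4 and 24 hours of 500 nM PMA. If either mutant disappears normally, its own catalysis is dispensable. Book the instrument only if both fail and acute inhibition agrees, remembering that inhibitors can also alter shape.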